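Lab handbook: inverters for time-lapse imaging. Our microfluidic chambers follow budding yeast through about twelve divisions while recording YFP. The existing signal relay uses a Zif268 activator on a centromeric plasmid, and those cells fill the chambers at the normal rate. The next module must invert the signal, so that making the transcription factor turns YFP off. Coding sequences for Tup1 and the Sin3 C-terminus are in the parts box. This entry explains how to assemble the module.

1. Leave Zif268 out. Although tolerated in the relay, it can prevent pickable colonies when joined to either corepressor, even at moderate expression. Its nine-base site probably directs silencing to needed genes.
2. Join TetR, an SV40 nuclear localisation linker and Tup1. TetR's 19-base operator is unlikely to occur by chance, and this fusion permits normal growth.
3. Put four tet operators in the YFP promoter so that the fusion can bind.
4. Confirm that colonies appear within three days before preparing chambers, because the growth evidence is limited and qualitative.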